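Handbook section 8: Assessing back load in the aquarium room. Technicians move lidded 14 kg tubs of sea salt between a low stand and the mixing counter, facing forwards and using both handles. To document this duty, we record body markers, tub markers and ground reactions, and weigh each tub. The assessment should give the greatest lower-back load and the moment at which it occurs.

1. Fit six-axis load cells to the handles and record them alongside ground reactions. Weight passes gradually between surface and hands, so forces calculated from tub mass tend to exaggerate spinal peaks, by up to roughly a quarter, and move them towards pickup or placement.
2. Convert handle forces, moments and application points to laboratory coordinates using the tub markers. Apply them throughout, omitting tub mass to avoid counting it twice.
3. If cells are unavailable, delimit handling from tub height and split it into quarters. Log first-quarter and last-quarter peaks separately as provisional, because movement does not prove full hand support.
4. Examine the vertical pelvis residual, the force the model invents to stay balanced. Require its maximum and root-mean-square to be under 5% of the corresponding net external force values. Prioritise the maximum, because whole-phase averages dilute transfer errors.
5. Never report the more reliable mid-phase load as the task maximum, which usually lies near a transfer.
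6. Compare calculated and measured forces locally before any safety judgement, because evidence is limited and laboratories disagree.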